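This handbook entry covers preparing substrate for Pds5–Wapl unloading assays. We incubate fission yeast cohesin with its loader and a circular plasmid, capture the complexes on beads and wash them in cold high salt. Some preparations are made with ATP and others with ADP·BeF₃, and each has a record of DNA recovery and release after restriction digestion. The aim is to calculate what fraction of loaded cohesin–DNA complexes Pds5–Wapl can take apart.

1. Incubate the washed beads for 60 minutes at 32°C in 500–750 mM NaCl without nucleotide. Before hydrolysis, cohesin and loader already encircle DNA, passing both the cold-wash and digestion tests. Warm salt removes this intermediate, while loaded rings largely remain.
2. Wash in cold high salt and rinse in about 100 mM NaCl, so that freed DNA is not scored as unloading.
3. Use the remaining DNA, minus the no-nucleotide background, as the denominator for unloading. Expect analog preparations to fall toward background, and use ATP preparations as substrate.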